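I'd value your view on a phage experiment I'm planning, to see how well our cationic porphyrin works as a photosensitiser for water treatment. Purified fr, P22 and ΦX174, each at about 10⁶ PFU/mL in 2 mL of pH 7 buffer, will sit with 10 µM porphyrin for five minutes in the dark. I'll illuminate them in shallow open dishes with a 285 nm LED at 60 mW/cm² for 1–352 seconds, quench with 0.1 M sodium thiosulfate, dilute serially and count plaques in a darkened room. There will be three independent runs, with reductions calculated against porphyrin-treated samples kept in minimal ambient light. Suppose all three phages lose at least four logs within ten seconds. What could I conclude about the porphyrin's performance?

You could conclude almost nothing about the porphyrin, because that light alone could give the same result. At 285 nm you're using germicidal ultraviolet, which nucleic acids absorb directly. Ten seconds at 60 mW/cm² delivers 600 mJ/cm², whereas four logs for phages like these takes very roughly 10–150 mJ/cm². A shallow layer of 10 µM porphyrin won't screen much of that, and your dim-light control can't separate ultraviolet damage from photosensitisation.

I'd switch to about 405–430 nm, near the porphyrin's strong Soret band, and include illuminated, porphyrin-free samples at every dose. Any killing beyond those and your dark controls would then measure the photosensitiser's contribution.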